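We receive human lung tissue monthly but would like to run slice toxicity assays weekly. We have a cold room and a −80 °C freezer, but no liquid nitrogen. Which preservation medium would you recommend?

I'd use TiProtec at 4 °C, leaving out its iron chelators (deferoxamine and LK 614) for slices kept beyond two weeks. They limit cold injury in many cell types, but can depress lung slice metabolism after longer storage. Plan on about 14 days, and treat anything longer as needing validation in your assay. That covers runs on days 0, 7 and 14, leaving day 21 as the uncertain one.

1. Slice the tissue on arrival, wash out the debris, and randomize slices across the four weeks so that regional differences don't look like storage effects.

2. Add the supplements just before use, omitting the chelators for day 21, and store slices in cold solution, starting with about 1 mL each. Use a separate sealed plate for each week, and keep a temperature logger beside them.

3. Before dosing, wash the slices into culture medium and let them recover overnight at 37 °C. Give fresh slices the same interval.

4. Include vehicle, a detergent-killed control and a reference toxicant curve in every run, with at least three slices per condition. Normalize to controls of the same storage age.

5. For the first three donors, compare each week with fresh tissue. Reasonable starting limits are at least 70% of fresh ATP or resazurin signal and a reference EC50 within twofold, since sensitivity can shift while viability looks fine. Test both formulations at day 21, as the chelator effect may differ after washing and overnight recovery. Don't choose by live/dead staining, which can miss the metabolic loss.

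If day 21 fails, cover that week with slices frozen on cutting day in CryoStor CS10 or culture medium with 10% DMSO and serum. Cool at about 1 °C per minute in a freezing container, thaw quickly, wash, and allow 24 to 48 hours of recovery. A few weeks at −80 °C is worth testing against the same limits, but expect some cell loss and don't rely on it for long-term banking.

If you can't get TiProtec, UW solution is a reasonable substitute for several days, while ordinary medium is best kept to a day or two. For cytokine or immune endpoints, use the freshest slices, even if that means running two assays in the first week.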